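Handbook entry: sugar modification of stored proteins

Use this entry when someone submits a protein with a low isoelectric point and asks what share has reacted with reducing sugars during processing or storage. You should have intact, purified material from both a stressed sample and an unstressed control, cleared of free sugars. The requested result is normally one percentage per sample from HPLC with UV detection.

1. Equilibrate a boronate column in magnesium-free 100 mM ammonium acetate (7.71 g/L), pH 8.6. The traditional 250 mM, or added magnesium, can hold unglycated protein and raise the result.
2. Vary the acetate using both samples. Minimize control binding, but stop before replicates scatter, because too little salt costs precision.
3. Release bound protein with buffer containing 400 mM sorbitol (72.9 g/L). Less may elute it incompletely.
4. Record eluted area over total protein area for sample and control.
5. Examine both fractions by mass spectrometry, because these starting values rest on one protein.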